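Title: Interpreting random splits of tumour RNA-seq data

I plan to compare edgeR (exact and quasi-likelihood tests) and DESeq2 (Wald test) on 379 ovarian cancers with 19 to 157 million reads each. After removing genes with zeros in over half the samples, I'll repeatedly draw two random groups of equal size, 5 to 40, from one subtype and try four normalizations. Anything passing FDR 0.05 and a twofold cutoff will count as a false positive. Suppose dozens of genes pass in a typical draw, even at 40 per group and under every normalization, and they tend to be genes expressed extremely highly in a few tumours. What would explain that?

Random allocation balances tumours on average, but rare extremes do not cancel within one draw. If a gene sits at 10 units in most tumours and 2,000 in one, the group of 40 receiving that tumour averages about 60 against 10. That sixfold difference easily clears the cutoff, and a low nonzero baseline passes the zero filter.

The eightfold range in depth is another candidate, but library-size offsets largely handle it, and residual effects would mainly involve low counts. Normalization rescales whole samples, so it cannot remove a spike in one gene.

All three tests rely on negative binomial models, whose fitted dispersions can understate such heavy tails, making a shift driven by one or two tumours look reproducible. Quasi-likelihood testing and DESeq2's outlier handling help, but incompletely, especially when several tumours are extreme.

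The likeliest explanation is therefore model misfit to outlying expression, plausibly from amplification or admixed tissue. The expression can be real while the calls are still false positives, since calibrated tests should give any hit in at most about 5% of these draws. To confirm this, cap the extreme counts or apply Wilcoxon or permutation tests at the larger group sizes, where most hits should vanish.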